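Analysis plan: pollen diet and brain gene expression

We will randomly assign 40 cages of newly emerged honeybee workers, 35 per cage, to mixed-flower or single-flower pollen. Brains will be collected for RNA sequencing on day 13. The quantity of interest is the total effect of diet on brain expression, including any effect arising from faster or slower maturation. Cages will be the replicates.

We will draw bees at random within every cage and test diet against variation among cages. Caged workers become nurse-like or forager-like by day 8, even in darkness, and these states differ in about tenfold more brain genes than microbiota treatments do. Where that mixture could confound a comparison, hydrocarbon classification against hive bees and a small attempt at balancing are appropriate. Here, however, shifted maturation belongs to the effect sought, so balancing could erase part of it. Cage-level analysis already covers chance differences in composition. We will therefore sequence the random sample as drawn.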